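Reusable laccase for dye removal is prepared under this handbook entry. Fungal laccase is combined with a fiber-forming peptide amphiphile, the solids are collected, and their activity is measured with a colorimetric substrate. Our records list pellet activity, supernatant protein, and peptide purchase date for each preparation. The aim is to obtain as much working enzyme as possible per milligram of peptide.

Pellet activity reflects everything the enzyme encountered during preparation, including loose peptide that may inhibit it although finished fibers do not. Older, partly assembled powder can therefore look like a better carrier.

1. Compare laccase in buffer, fresh peptide, and isolated fibers, matching peptide concentrations. The evidence comes from RubisCO and may not transfer. If monomer inhibits, continue below.
2. Choose a peptide charged oppositely to laccase, to favor surface binding.
3. Prepare it at 2.5–5 mM without enzyme, sonicate briefly, and allow three days at room temperature, so that assembly precedes contact.
4. Centrifuge for one hour at about 400,000 g and 4 °C, then take up the pellet in clean buffer. Never skip this, because it removes the leftover inhibitor.
5. Incubate fixed portions with increasing laccase for 16–20 hours at 4 °C to find their capacity, then pellet and resuspend.
6. Report active loading as pellet activity ÷ (free-enzyme specific activity × fiber mass), since protein depletion alone also counts inactive enzyme.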